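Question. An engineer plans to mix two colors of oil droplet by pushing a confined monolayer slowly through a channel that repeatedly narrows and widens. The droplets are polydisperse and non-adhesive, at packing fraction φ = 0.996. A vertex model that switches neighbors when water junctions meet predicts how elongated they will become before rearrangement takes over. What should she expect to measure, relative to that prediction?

Model answer. The prediction takes the point where a process must end as the point where it does end. Slow forcing makes this seem reasonable, but it sets only the overall pace. If individual elements finish in a sudden rush, they release deformation before the model allows them to.

Here those elements are shrinking contacts, and the deformation is droplet elongation. Geometry alone can't say whether they rush. It is an observed property of dense, confined emulsions that a contact can collapse while its flat portion is still about one junction width long, even without adhesion. An instability or friction may be responsible, but this is unresolved. She should expect yielding at a lower elongation than predicted. Trusting the model could lead her to build tighter constrictions than she needs.

The size of the error needs calibrating, because the evidence comes from one emulsion system. She should film many exchanges in a trial channel, and record the junction center separation ℓ at which fast collapse starts, varying frame rate and flow rate. In the model, ℓ = α√((1−φ)/ρ), with ρ droplets per area. She should try α from the classical 2.0 to around 4.4, keeping ℓ√ρ below 0.3 for reliability, choose the value that reproduces measured yield elongation, and check it against the films.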